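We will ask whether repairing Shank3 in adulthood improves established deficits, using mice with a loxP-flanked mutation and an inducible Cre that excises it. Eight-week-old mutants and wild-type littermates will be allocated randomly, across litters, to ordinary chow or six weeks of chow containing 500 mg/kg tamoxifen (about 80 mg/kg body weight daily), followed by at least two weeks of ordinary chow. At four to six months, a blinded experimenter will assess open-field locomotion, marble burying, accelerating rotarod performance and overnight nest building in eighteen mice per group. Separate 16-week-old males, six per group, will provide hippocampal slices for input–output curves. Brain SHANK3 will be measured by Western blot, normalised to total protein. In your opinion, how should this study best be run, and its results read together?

Consider what your mutant mouse goes through. It develops for eight weeks with defective SHANK3, then meets unpalatable chow, eats less and probably loses weight. Over the following weeks, tamoxifen activates Cre and its neurons begin making normal protein. Back on ordinary chow, it regains weight and clears the drug, while the repair persists.

Could oestrogen receptor modulation itself relieve the deficits? That would require a substantial benefit outlasting exposure and appearing mainly in mutants, since your treated wild types reveal general effects. Tamoxifen and its active metabolites largely clear within a week or two in mice, and you test after two to twelve weeks. Slices come at the shortest interval, but are also washed in drug-free solution. A lasting effect is possible, but one that mimics rescue across these measures is unlikely. Residual weight differences could affect the rotarod, so record weights and let them recover.

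The neuron also lives with Cre long before induction. The transgene could alter the phenotype, or leak enough to repair some alleles early. This matters only if it appreciably shrinks the deficit, which your untreated mutants and their blots will reveal, provided that all four groups carry Cre.

I would run the study essentially as planned, with Cre matched across groups, sexes balanced and behaviour tested around five months. Confirm the deficits at eight weeks if that is not already known for this line. Read the blot first, for restored full-length SHANK3, then confirm that untreated Cre-positive mutants are impaired. Rescue means that tamoxifen narrows the mutant–wild-type gap through improvement in the mutants, tested as a genotype-by-treatment interaction. That pattern is best attributed to repair, and treated Cre-negative mutants would provide confirmation. Judge each outcome separately, because restored protein and hippocampal transmission alongside persistent behavioural deficits would indicate partial reversibility.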